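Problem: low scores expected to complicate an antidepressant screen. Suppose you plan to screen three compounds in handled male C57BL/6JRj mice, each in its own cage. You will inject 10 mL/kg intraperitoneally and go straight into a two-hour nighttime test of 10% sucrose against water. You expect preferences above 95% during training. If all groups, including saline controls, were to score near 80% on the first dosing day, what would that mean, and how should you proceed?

**Look at the water bottle first.** If sucrose consumption has held while water has gone from a trace to around half a milliliter, you have the pattern produced by an unfamiliar injection. Saline is enough to trigger it, most likely through stress. Since preference is 100 × sucrose / (sucrose + water), a mouse taking 1.8 mL of sucrose and 0.45 mL of water scores 80% without giving up any sugar. This can imitate anhedonia and hide real differences between compounds.

**Do not rely on extra handling or scruffing.** Neither prevents the response. The mice need experience of actual injections, so set aside roughly two weeks.

1. Establish the normal water range from three or four steady sessions with no injection. Log the two fluids separately, deduct leakage measured on an empty cage, and look out for negative values after the deduction.
2. Give saline directly before testing every day, leaving no gap before the compounds are given. On an alternate-day schedule, expect water to jump on dosing days and subside between them. Its return to baseline with later daily dosing may partly reflect accumulated experience, so daily dosing is a practical choice with no demonstrated superiority.
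3. Track water on the days you inject. As a working criterion, look for three sessions in a row inside the normal range, and carry on while it is elevated. Do not accept steady sucrose drinking or a quiet day off as evidence of readiness.
4. Make those closing saline sessions your reference values, and assign some mice to saline on the screening day itself.
5. Compare each fluid across groups before comparing preference, and present all three measures. A lower score with the same sucrose volume is not proof of diminished reward.

Treat any run in which water climbs in every group as inconclusive, and repeat it after further saline sessions.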